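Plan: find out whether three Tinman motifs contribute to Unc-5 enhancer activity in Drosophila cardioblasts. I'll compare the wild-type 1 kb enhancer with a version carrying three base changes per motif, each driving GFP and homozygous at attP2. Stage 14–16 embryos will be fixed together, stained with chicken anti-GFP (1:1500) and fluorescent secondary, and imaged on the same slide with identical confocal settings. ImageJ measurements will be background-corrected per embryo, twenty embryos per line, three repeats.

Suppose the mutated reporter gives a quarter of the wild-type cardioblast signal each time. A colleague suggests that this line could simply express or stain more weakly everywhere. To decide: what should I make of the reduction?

Let's draw the two lines side by side. They share a landing site, copy number and reporter, and differ by nine bases in the enhancer. For our colleague's explanation to work, something other than those bases must make one line about four times dimmer in every repeat.

Could staining do that? We are detecting the same GFP protein with the same antibodies, in embryos fixed together and imaged on one slide. Permeability and depth vary between embryos, but they have no reason to track genotype fourfold across sixty embryos per line. GFP does accumulate between stages 14 and 16, but the stage distributions would have to be badly and repeatedly skewed to produce this gap.

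Could the transgene be generally weak? With random insertions that would be a serious worry, but using attP2 for both removes the usual position effect. We would need an accident such as a damaged promoter or a faulty integration, which is uncommon and can be checked by sequencing. If the enhancer also labels a tissue without Tinman, we can compare that signal in our existing images. If the nine changes themselves weakened expression elsewhere, that would broaden the role of these sequences without removing their contribution in cardioblasts.

So we take the reduction at face value. The three motifs together contribute substantially to this enhancer's cardioblast activity, and mutating them removes about 75% of the reporter signal. General dimness is an unlikely explanation with this design. The remaining quarter suggests other inputs or residual binding. We haven't separated the three motifs' individual contributions or shown Tinman occupancy directly, but the result is what we would expect if Tinman activates the enhancer through them.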